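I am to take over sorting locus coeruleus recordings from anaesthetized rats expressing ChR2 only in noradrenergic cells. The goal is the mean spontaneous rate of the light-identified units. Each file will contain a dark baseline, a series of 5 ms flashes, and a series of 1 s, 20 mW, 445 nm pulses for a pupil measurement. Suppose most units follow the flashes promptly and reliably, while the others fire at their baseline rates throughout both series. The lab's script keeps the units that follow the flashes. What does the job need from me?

These data arise because light opens ChR2 and the resulting current charges the cell towards threshold. In rat locus coeruleus slices, a large photocurrent produces a spike within milliseconds, whereas a small one often takes longer and gives less regular timing. That is probably why some units in anaesthetized rats ignore a flash yet speed up during a pulse of 0.1–1 s.

A script like ours goes wrong when such units are in the files, because it drops them along with the unresponsive ones. In that kind of dataset I would count them provisionally and, since labs get differing results, check in slices that long pulses excite only labelled cells.

Are there any such units here? The pupil series answers that. Every unit receives a full second of light at 20 mW, which is just the exposure I would use to find a slow responder. Those that fail to follow the flashes stay at baseline through that as well. It makes no difference whether slow excitation comes from small currents, coupling or circuits, because these units show none. The flash rule and a long-pulse rule leave out the same cells, and the units I keep have short-pulse locking, which is good positive evidence of tagging.

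So the job is the ordinary one.

1. I sort the spikes and apply our usual isolation standards.
2. I align each unit's spikes to the onset of the 5 ms flashes.
3. I calculate response probability, first-spike latency and jitter.
4. I label units that meet the lab's thresholds as tagged and leave the rest untagged.
5. I divide each tagged unit's spike count in the dark baseline by the duration of that baseline.

I will run the script unchanged and report the mean spontaneous rate of the units it accepts.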